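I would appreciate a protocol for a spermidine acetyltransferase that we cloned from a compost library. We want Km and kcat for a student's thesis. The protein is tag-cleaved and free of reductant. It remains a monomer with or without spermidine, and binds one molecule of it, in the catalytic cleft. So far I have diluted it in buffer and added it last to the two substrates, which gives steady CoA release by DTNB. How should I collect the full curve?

Keep your present order of addition. It becomes a concern with SpeG enzymes, whose polyamine substrate also occupies an allosteric site between subunits. Those enzymes can appear much slower and more cooperative after polyamine-free dilution, so they are kept with polyamine and started with acetyl-CoA. Your protein stays monomeric and binds spermidine only in its catalytic cleft. It has no such allosteric site, and an ordinary assay is appropriate.

1. Make a buffer of 70 mM Bicine pH 8.0, 40 mM NaCl, and 0.01% Triton X-100. Leave out albumin, since it can accept acetyl groups.
2. Dilute the enzyme in that buffer to twice the final concentration that worked in your pilot.
3. Load each well with 50 µL of buffer containing 2 mM acetyl-CoA and twice the intended spermidine concentration. Begin with a series reaching 1.5 mM final, and widen it if the rates do not level off.
4. Start with 50 µL of enzyme, and incubate at 22°C for up to five minutes. Adjust time or enzyme so that even the lowest spermidine wells use only about 10% of their substrate.
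5. Quench with 100 µL of 6 M guanidine-HCl. Develop with 100 µL of 0.4 mM DTNB containing 1 mM EDTA. Prepare both solutions in 100 mM Tris pH 8.0.
6. Read at 412 nm, subtract matching wells without enzyme, and use thiol standards to find the CoA concentration in the original reaction. Divide by the incubation time to obtain each rate.
7. Fit v = Vmax·S/(Km + S), where S is spermidine concentration, and inspect the residuals. Divide Vmax by the enzyme concentration to obtain kcat.

In the thesis, describe these as apparent constants at 1 mM acetyl-CoA, give the buffer and temperature, and state that enzyme started the reaction.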